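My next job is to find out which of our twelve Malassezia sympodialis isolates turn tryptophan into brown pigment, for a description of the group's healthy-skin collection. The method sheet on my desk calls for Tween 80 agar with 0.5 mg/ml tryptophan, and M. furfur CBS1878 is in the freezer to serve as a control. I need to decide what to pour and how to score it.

The calls I could most easily get wrong are the negatives. In M. furfur, CBS14141 appears weak on plain Tween 80 agar at up to 0.5 mg/ml tryptophan but darkens with dose on peptone-free modified Dixon or minimal agar. CBS1878 darkens on all three. A brown control therefore wouldn't tell me that the sheet's agar suits anything else in my rack.

Whether M. sympodialis behaves this way isn't established, but I don't want twelve descriptions resting on an agar that can hide pigment in its relative.

I'll make the peptone-free Dixon base, with 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar per litre. Equal inocula will go on this and on Tween 80 agar, each with and without 0.5 mg/ml tryptophan, at 30 °C. If an isolate shows tryptophan-dependent browning on Dixon but is still pale on Tween 80 at day 8, the latter is underestimating it. I'll write the descriptions from the Dixon pairs and withhold judgement on pale isolates until those are read.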